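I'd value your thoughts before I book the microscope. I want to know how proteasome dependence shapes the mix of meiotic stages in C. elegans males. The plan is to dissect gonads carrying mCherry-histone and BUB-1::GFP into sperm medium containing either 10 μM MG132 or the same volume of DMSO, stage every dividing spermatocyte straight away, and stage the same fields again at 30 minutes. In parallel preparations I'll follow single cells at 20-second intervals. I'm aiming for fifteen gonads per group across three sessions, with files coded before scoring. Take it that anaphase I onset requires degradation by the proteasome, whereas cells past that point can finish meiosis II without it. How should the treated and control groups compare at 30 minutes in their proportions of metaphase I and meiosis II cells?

I picture this as a queue with a gate at anaphase I. MG132 closes the gate, so cells reaching metaphase I stay there, while those already through finish meiosis II and become spermatids. The divisions take roughly tens of minutes, so half an hour should drain much of the meiosis II pool, even allowing a few minutes for drug entry.

What else does MG132 do? It can inhibit calpains and cathepsins, but to change my prediction it would have to stall meiosis II or stop cells reaching metaphase I through those targets. At 10 μM for 30 minutes, I have little reason to expect either effect to rival proteasome inhibition.

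Then I go through the supposedly inert parts. DMSO can affect membranes and microtubules, but it is matched and would be only about 0.1% from a typical stock. Sperm medium supplies osmotic support and does not itself activate spermatids. Dissection, glass contact, coverslip pressure and evaporation could slow cells, but would have to nearly stop division to erase the contrast, and the control movies would reveal that. Light exposure is slight in fields imaged only twice.

Could the labels mislead me? Both tags are shared between groups, though proteasome inhibition might preserve some BUB-1::GFP. Brightness alone need not decide the stage, because the histone pattern and cell size distinguish primary from secondary spermatocytes.

At 30 minutes, I expect the treated group to have a clearly higher proportion of metaphase I cells and a lower proportion of meiosis II cells, possibly very few. Controls should retain a mixture as cells continue through anaphase I. The loss of meiosis II cells reflects completion without replacement, which the movies should show directly. I would book the microscope.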